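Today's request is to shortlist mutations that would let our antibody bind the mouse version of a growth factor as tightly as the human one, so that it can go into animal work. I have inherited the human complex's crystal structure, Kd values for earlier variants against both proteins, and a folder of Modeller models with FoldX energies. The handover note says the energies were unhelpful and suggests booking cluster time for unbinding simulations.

My shortlist depends on a trustworthy ranking, and I don't yet know why this one failed. The folder tests FoldX and Modeller as a unit. I can't clear the builder just because the template is close. Minimization is local, side-chain repair doesn't move the backbone, and a mean retains whatever all the models get wrong. Rosetta structures might roughly double the correlation. Experience of that is limited to one antibody, with no proven cause, so I need my own comparison.

First, and above all, I'll rebuild. I want about twenty models per variant and antigen, parent included, from each program, with one template and one minimization protocol. I'll lock away some variants now.

Second, I'll apply FoldX, MM-GBSA and a statistical potential to both ensembles, each with its own preparation, and correlate the averages with ΔG = RT ln Kd.

Third, is twenty enough? I'll plot correlation against models averaged, resample models for error bars, and build more if it hasn't leveled off. Pairwise heavy-atom RMSD will tell me whether one builder samples more narrowly.

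Fourth, I'll look at mouse and human separately before combining them. A builder can shift all the scores for one antigen, and I could easily mistake that for the species preference I'm supposed to fix.

Fifth, I need to know what the assay allows. I'll repeatedly perturb two copies of the measured energies with independent Gaussian experimental error and correlate them to estimate the ceiling.

Sixth, I'll bootstrap over variants to compare builder and score pairs, then try the leader on the locked set.

Only then will I rank new mutations, using that same pair. The shortlist must stay long and diverse because many predictions will be wrong, and anything likely to change the binding orientation may need docking. The simulations can wait, as their expense doesn't guarantee better ranking.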